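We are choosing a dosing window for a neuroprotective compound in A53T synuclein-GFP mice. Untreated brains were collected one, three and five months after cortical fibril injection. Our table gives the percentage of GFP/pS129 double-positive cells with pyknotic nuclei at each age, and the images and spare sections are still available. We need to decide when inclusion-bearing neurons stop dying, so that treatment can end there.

The table admits only pS129-positive cells and never identifies their type. Both features could end dosing too early.

Suppose a share q of inclusions lacks pS129, with pyknosis rate a, against b for the rest. Total pyknosis is D = qa + (1 − q)b, but the table holds only b. Negatives are uncommon yet often pyknotic. Hypothetically, q = 0.04, a = 0.75 and b = 0.03 make D nearly double b. The association is only qualitative, so measure it.

Next, split the hosts into neurons, with share f, and others: D = f × D(neurons) + (1 − f) × D(others). Neurons survive roughly a week with inclusions, whereas astrocytes persist for months and can eventually hold most of them. As f shrinks, D can fall with neuronal risk unchanged.

Therefore, reselect fields and inclusions by compact or flame-shaped GFP, blind to pS129, with thresholds from unseeded transgenics. Then score pyknosis, pS129 and NeuN, GFAP or Iba1, retaining unmarked cells and supporting death with TUNEL. Choose the window from D(neurons) and the density of affected neurons at each age.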